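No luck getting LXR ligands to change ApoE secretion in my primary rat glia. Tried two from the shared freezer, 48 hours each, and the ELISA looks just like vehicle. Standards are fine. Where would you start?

I'd start with the compounds. "LXR ligand" covers antagonists and inverse agonists too, and shared stocks may have degraded. Check the names: GW3965 and T0901317 should raise ApoE, whereas GSK2033, SR9238 and SR9243 should not. Judge less familiar ligands by what they do to Abca1 in your cells, since the label doesn't always predict the direction.

Then run fresh GW3965 or T0901317 at 1 µM beside your two stocks and vehicle, keeping DMSO at 0.1%. Measure Abca1 and Apoe mRNA at 24 hours, and collect medium and lysate from parallel wells at 48 and 72 hours. Abca1 is the useful control because it usually rises severalfold, while ApoE responds more modestly. If only the fresh agonist works, replace the stocks.

If Abca1 barely moves with anything, look at the culture conditions. Serum lipids can raise baseline LXR activity, and serum binds these drugs. Wash the cells and treat in serum-free medium with N2, or in 1% lipoprotein-deficient serum if they struggle. Changing the medium at dosing also removes accumulated ApoE, which can hide an increase. Check the astrocyte and microglial proportions with GFAP and Iba1, since fibroblast overgrowth will dilute the response.

If the transcripts rise but the ELISA stays flat, suspect the measurement. Good standards don't prove that a kit detects native rat ApoE, and many human or mouse kits do so poorly. Confirm the species, then run unconditioned medium, diluted rat plasma and a dilution series of your samples. Your samples should read well above the medium blank and fall in proportion to dilution. If they're near the floor, halve the culture volume or concentrate the medium, and if they're near the ceiling, dilute further.

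The fallback is a western of medium and lysate with an antibody validated for rat ApoE, looking at about 34 kDa and normalizing to cell protein. That also shows whether ApoE is being made but retained. Collect into low-binding tubes and spin out debris before freezing, because ApoE sticks to plastic and dead cells release it.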